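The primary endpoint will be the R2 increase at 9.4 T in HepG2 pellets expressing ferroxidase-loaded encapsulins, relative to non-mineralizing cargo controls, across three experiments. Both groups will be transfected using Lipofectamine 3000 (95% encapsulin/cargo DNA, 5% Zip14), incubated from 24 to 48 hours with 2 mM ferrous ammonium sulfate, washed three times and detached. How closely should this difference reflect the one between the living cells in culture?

I would first compare the iron supplied with the iron stored. Assuming 2 mL per million cells, you are adding roughly 200 pg per cell, while cells probably retain around a picogram or less. Total iron won't run out, but ferrous iron oxidises within minutes to tens of minutes in neutral, aerated medium, and some will precipitate. Even 0.1% carryover could rival the encapsulated iron, and washing won't remove it all. However, both groups receive the same iron, transfection and Zip14, and relaxation rates are approximately additive. Deposits should therefore mainly raise the shared background and scatter, unless cell density or survival differs markedly between groups.

Next, could the stored iron change during harvest? Washing and detachment take tens of minutes, and a dense pellet can exhaust its oxygen within minutes. But the signal comes from ferric mineral already built up over a day inside robust shells. Substantial dissolution and export should take many hours or longer, and the shells are far too large to leak from intact cells. Little should be lost in a prompt measurement.

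I would expect the pellet difference to reflect the mineralisation-dependent difference in the living cells well, with higher R2 in the ferroxidase group. It is an average over transfected and untransfected cells, and its size in inverse seconds applies to packed cells at 9.4 T, so it would scale down at lower cell density. Match packing and temperature, scan within a couple of hours, and confirm similar viability at harvest.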